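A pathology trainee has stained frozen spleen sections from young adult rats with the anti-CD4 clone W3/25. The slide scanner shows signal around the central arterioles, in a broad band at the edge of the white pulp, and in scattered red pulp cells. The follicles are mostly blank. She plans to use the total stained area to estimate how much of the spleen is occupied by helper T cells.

**Question 1. Which cells account for the signal in each region?**

Staining around the arterioles comes mainly from T cells in the periarteriolar sheath. The outer band is the marginal zone, where it comes mainly from B cells. Unlike their mouse counterparts, most rat marginal zone B cells display CD4, and nearly half have about as much as a CD4 T cell. Red pulp staining is mainly from macrophages and monocytes. Follicular B cells do not stain, so blank follicles cannot be taken to mean that all B cells are negative.

**Question 2. Why will total stained area mislead her, and what should she measure?**

The rat marginal zone is broad, so its B cells will substantially inflate the estimate. She should proceed as follows.

1. Co-stain fresh sections for CD4 and either CD3 or TCRαβ.
2. Outline the sheaths, follicles, marginal zones and red pulp separately.
3. Within each region, accept only cells bearing both CD4 and the T-cell marker. This is the decisive correction.
4. Sum the area of those cells and divide by the total tissue area examined.

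**Question 3. How can she establish that the outer band is real B-cell staining?**

She should co-stain an adjacent section for CD4 and IgM or HIS57, looking for both signals on the same cells. She can then examine unseparated splenocytes by cytometry with another clone, such as OX-35 or OX-38. After excluding CD11b/c-positive and OX-62-positive cells, she should inspect CD4 on marginal zone B cells defined first as CD45RA-positive and HIS57-bright, and then as IgM-high and IgD-low. High CD1d will not identify them, since macrophages and dendritic cells are equally bright.

This check is worthwhile because the evidence covers only young adults of a couple of inbred strains. Agreement would support surface CD4, but would not show that the cells transcribe it or what it does there.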